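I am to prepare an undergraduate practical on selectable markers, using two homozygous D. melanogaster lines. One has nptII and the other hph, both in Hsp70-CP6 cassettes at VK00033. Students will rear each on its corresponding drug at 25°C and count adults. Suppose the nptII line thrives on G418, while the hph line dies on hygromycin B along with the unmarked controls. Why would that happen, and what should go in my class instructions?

I should expect that outcome. At this site, G418 resistance is sufficient unheated, while hph flies need heat shock during development. The promoter's basal activity probably makes too little enzyme, although heat might instead help through the general stress response.

My instructions will specify a 37°C bath for the hygromycin vials and their controls, three-quarters submerged for 30 minutes, starting 24 hours after setup and repeated every two days for a week. Beforehand, I will test at least 35 to 65 µg/mL with heat and pick the lowest dose that kills all non-carriers but spares carriers.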